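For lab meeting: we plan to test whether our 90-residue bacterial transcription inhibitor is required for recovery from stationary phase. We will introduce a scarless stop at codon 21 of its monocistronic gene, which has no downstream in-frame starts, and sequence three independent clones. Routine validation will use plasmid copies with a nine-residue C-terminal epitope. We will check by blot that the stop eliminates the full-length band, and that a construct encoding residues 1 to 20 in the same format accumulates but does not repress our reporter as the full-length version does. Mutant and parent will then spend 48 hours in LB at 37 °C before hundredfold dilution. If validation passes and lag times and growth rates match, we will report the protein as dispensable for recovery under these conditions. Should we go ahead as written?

Our conclusion would rest on a negative result, so we need the allele to be a true null. Polarity is of little concern in a monocistronic gene, and there are no downstream starts to supply a shorter protein. The blot addresses substantial readthrough, while three sequenced clones make a chance suppressor unlikely.

That leaves residues 1 to 20, which the mutant can still make. Twenty residues could hold a working binding motif in such a small inhibitor, so we are right to test them. But are we testing the same molecule? Our validation fragment carries nine extra residues directly after residue 20, whereas the chromosomal product ends there with a free carboxyl group. The tag could obstruct binding or alter folding, making an active peptide look dead.

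Repression by the tagged full-length protein doesn't settle this, because its tag sits 90 − 20 = 70 residues farther along. Accumulation of the tagged fragment shows only that it is present. Every validation could thus pass while our mutant retains activity, and matching recovery would then mislead us.

Happily, we are already building the construct that answers this. The plasmid with the stop at codon 21 terminates before the epitope, so it makes exactly the untagged peptide our mutant would. At present we only plan to blot it. We won't see its product with the antibody, but if it fails to repress even from a plasmid, either instability or inactivity would support treating the allele as null.

We should go ahead with one addition, which is to run that stop plasmid in the reporter assay beside empty vector and the full-length construct. We can be fairly confident it will be inactive, as most fragments this short are, and matching recovery would then support our claim. If it represses, we should delete the coding region before calling the protein dispensable.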